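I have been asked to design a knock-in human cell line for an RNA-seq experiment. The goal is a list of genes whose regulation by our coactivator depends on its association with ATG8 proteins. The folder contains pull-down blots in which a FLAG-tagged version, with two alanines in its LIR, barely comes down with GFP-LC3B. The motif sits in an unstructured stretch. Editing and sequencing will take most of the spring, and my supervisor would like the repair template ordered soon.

A gene list made straight from this allele could be nearly empty even if many targets depend on ATG8s. The blots establish loss of LC3B only. The protein might still bind most other paralogs and work normally, and deeper sequencing would never reveal that mistake. I have to settle the allele first.

1. I will make a companion construct that removes the core and its C-terminal flank, starting from one residue before the aromatic position through eight after it. Conservation and a peptide-ATG8 model will guide the ends, keeping clear of folds and targeting signals.

2. Most importantly, I will pair FLAG-tagged wild type, double alanine and deletion with GFP fusions of all six paralogs: LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Free GFP sets the background. Wild type paired with LC3B F52A/L53A checks for docking-site dependence.

3. I will capture GFP from lysates with well-extracted nuclei, then probe inputs and eluates for FLAG, GFP and endogenous p62, my control for working bait.

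4. For each pair, I will calculate recovered FLAG/(input FLAG × recovered bait) and scale it to wild type. The allele I want is strongly and repeatably down for every wild-type partner, with ordinary levels, location and half-life. If both pass, the smaller edit wins. If neither does, I need new boundaries or a second site.

5. Before editing, I will run both through a reporter assay and a rescue of known targets to see whether activity follows binding.

6. A deletion could damage something unrelated and fill my list with false hits. I will therefore check recruitment to target DNA and knock down several paralogs separately. Losing a relevant one should hurt wild type more than the deletion.

The case for deleting comes from a single protein, largely overexpressed, so my own blots must justify it. The repair template waits for them.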